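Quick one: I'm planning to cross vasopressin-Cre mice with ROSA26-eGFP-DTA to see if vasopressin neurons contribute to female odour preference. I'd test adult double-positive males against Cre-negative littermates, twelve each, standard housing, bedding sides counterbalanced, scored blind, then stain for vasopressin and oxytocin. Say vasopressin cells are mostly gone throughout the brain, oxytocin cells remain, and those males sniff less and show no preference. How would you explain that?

The tempting explanation is that vasopressin neurons help process social odours, so males without them stop favouring female bedding. That is biologically reasonable, given the vasopressin cells in the medial amygdala, bed nucleus of the stria terminalis and olfactory system.

But I'd first ask how well these mice are. Your cross also kills the supraoptic and paraventricular neurons that supply vasopressin to the kidney. With most of them gone, you should expect central diabetes insipidus, with copious dilute urine, heavy drinking and a tendency to dehydrate quickly away from the bottle. Standard housing does nothing to correct that. The ablation also begins during development and reaches suprachiasmatic neurons and those supporting the stress axis, so growth, daily activity and hormonal state may all differ.

This affects only the double-positive males, and it pushes in exactly the direction you describe. A thirsty or unwell mouse is likely to investigate less and show little sexual interest, and low sniffing times make any preference harder to detect. Surviving oxytocin cells show that the ablation was selective, but say nothing about the animal's health.

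I'd measure weight, water intake, and urine and plasma osmolality, then check locomotion and investigation of food and neutral odours. Arrange ample water and more frequent bedding changes from the outset. You could also restore water balance with peripheral desmopressin and retest. If preference returns, the deficit was probably systemic. The cleaner experiment is to ablate vasopressin cells in one candidate region in adults, using a Cre-dependent virus and sparing the hypothalamic supply to the pituitary.

From this cross alone, I would say that widespread vasopressin cell loss reduces investigation and measured preference, quite possibly through poor physical condition. It would not establish a specific role in processing female odours.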